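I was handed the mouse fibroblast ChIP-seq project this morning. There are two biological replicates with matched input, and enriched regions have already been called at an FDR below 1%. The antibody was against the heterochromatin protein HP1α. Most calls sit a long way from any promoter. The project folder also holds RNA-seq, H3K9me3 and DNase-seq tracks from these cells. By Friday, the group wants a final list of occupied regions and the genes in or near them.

A peak can be highly significant against input and still fail an independent binding test. With transcription factors and co-activators that occupy open DNA, a quarter or more of the calls can fall in closed chromatin, mainly far from promoters, and those tend not to validate. For such a protein I would take each peak's best 250 bp and keep it only if it overlapped a DNase-sensitive region from the same or a related cell type. All these distal calls, with a DNase track sitting beside them, make me think of doing that.

But that reasoning requires closed chromatin to be an unlikely place for the protein, and this is HP1α. It binds methylated H3K9 in compact chromatin. Inaccessible, distal signal is what I should see, and demanding DNase overlap would throw away much of the real occupancy. The ordinary analysis is the right one.

1. I will remove blacklisted regions and other routine artifacts, and check how reads mapping to several places were handled, since heterochromatin is rich in repeats.

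2. I will confirm that the caller used settings suited to broad domains, and keep the existing FDR threshold against input.

3. I will retain regions supported by both replicates, whatever their accessibility.

4. I will compare them with the H3K9me3 track. Substantial agreement is expected, and poor agreement would make me question the ChIP.

5. I will ask for qPCR on a random handful of uniquely mappable regions in two fresh ChIPs, normalizing to input and comparing with two negative control regions. Using the same antibody will not rule out cross-reactivity.

6. I will list the genes in or near each domain and attach their expression values.

Friday's list will contain all the reproducible regions, with the DNase track included purely as annotation.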